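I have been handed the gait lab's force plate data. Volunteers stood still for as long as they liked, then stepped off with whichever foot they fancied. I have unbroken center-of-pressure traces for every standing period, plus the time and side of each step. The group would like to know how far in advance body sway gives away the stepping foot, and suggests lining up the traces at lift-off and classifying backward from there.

Lining up at lift-off would discard every lean that led to nothing. If stepping merely requires a lean, and leans fade slowly, accuracy will climb toward the step even if sway forecasts nothing. My apparent lead time would measure how long sway remembers itself. Cross-validation and shuffled labels would miss this, because the selected traces really differ.

So the essential move is to cut past-only windows at regular times throughout standing, without consulting step times.

I'll label each window with the next foot used. For several horizons, I'll also label it left, right or no step within that time. The many no-step windows keep their natural share of the test data. I mustn't regroup windows by time until lift-off, which would bring the bias back.

On held-out blocks, I'll estimate the information between sway S and outcome R, I = H(R) − H(R|S), where H is entropy. In practice that is the log loss of a model without sway minus that of a model with it. Foot and timing get separate scores.

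Next I need the relaxation time. I'll cluster sway patterns into states, estimate their transition matrix at step Δt, and compute τ = −Δt/ln|λ|, with λ the eigenvalue of second-largest magnitude. Held-out likelihood will set the history length, and τ should stay steady as I vary the number of states.

Then I'll simulate those dynamics, letting foot-associated states trigger steps only when an independent random gate opens, tuned to the real stepping rate. If the aligned classifier produces the same climb there, its onset is no evidence of an early decision.

I'll claim only horizons that pass the forward test. If people stand for only about τ, sway may truly forecast the foot. This procedure rests on simple models, is unvalidated on recordings and needs plenty of data, so I'll check that separate sessions agree.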